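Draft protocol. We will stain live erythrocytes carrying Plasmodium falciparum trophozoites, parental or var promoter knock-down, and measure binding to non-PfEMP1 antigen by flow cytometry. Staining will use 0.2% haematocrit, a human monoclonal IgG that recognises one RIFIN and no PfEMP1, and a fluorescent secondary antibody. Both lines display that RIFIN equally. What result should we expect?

Comments. A switched-off promoter invites caution, since a little escaping product can stain heavily. Uninduced Pichia yeast can give dark colony immunoblots, probably for that reason. With immune serum, this knock-down appears to retain enough PfEMP1 to exaggerate binding to other antigens.

That error requires antibodies that recognise PfEMP1, however, and your monoclonal doesn't. Any remaining on the cells will go unseen. Expect similar signals from both lines, and proceed as drafted:

1. Match the cultures at the pigmented trophozoite stage.
2. Stain them in parallel, with your usual isotype control.
3. Subtract uninfected-cell fluorescence and the control background.
4. Report the knock-down's whole specific signal as non-PfEMP1 binding.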